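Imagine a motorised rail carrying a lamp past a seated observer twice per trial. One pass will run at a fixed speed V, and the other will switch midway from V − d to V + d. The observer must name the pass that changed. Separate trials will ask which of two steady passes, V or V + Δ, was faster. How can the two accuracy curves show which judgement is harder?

Give every speed estimate independent Gaussian noise σ. Steady discrimination involves two estimates, so d′ = Δ/(√2σ). Comparing final speeds gives d′ = d/(√2σ). Comparing changes involves four estimates, giving d′ = 2d/(2σ).

At equal accuracy, the complete switch 2d is therefore 2Δ or 1.41Δ, despite identical noise. Meanwhile d is Δ or 0.71Δ, so equal thresholds alone cannot certify equal sensitivity, but neither rule puts d above Δ.

Accordingly, compare d with Δ at 75% correct, report 2d secondarily, and judge the change harder to detect only when d/Δ reliably exceeds 1.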